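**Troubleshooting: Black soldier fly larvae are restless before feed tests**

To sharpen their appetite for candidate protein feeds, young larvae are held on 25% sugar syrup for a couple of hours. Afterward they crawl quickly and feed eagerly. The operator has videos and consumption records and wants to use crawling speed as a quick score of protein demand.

Give some syrup-treated larvae 15 minutes on water-soaked paper without protein, then compare their speed with fed larvae and larvae left on syrup. Keep all rinses equally brief. Strong sugar can draw out water, so eager feeding does not establish why they hurry. In Drosophila larvae, it roughly doubles drinking, and water alone restores crawling. If your larvae slow to fed levels, suspect thirst and drop speed as a protein score. Retest feeding after water separately. This response is not established for soldier flies, so also check drinking and try longer recovery times.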